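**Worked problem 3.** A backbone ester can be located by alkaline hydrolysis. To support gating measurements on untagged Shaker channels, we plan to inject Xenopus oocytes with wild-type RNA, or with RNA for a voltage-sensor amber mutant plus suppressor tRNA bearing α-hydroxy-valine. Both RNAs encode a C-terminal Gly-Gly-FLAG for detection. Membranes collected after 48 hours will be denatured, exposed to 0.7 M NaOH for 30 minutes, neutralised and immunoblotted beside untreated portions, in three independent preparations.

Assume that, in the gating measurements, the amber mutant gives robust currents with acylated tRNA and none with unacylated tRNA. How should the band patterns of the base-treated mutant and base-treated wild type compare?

An α-hydroxy acid carries a hydroxyl in place of the amino group, so the ribosome joins it to the preceding residue through an ester. Hydroxide cleaves esters far faster than amides. Brief base treatment of the denatured protein therefore cuts it at the substituted position, and the blot reveals only the piece carrying the C-terminal FLAG. Chains that terminated at the amber codon have no tag and are invisible.

Could the charged tag make this protein a poor stand-in for the untagged channel? To matter, it would have to change what is incorporated at the amber codon or how that bond hydrolyses. It is translated hundreds of residues later, and hydrolysis takes place after denaturation, so even an effect on gating would leave this comparison intact. The absence of current with unacylated tRNA also indicates that little full-length protein arises by insertion of ordinary amino acids, so little should resist cleavage.

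**The base-treated mutant should lose most or all of its full-length signal and gain a smaller FLAG-positive band, whereas base-treated wild type should remain full length.** For a site in S4, the fragment should be roughly 30–35 kDa, corresponding to the stretch from that site to the C terminus. Both untreated samples should show full-length channel, possibly in more than one glycosylated form. This pattern in all three preparations supports an ester at the intended position.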